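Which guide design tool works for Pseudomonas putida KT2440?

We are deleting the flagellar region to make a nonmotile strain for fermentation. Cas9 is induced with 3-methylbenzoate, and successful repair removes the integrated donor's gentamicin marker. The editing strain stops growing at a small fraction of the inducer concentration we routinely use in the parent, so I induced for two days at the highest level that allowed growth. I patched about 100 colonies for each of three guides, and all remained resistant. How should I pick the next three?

Keep your current guides for one more round, and give them a short, much stronger induction.

Your dose was set by what cells tolerate while making Cas9 continuously. For editing, they only have to survive a brief exposure and resume growing once the inducer is gone. They can often withstand several times the arresting dose for one generation. Under mild induction, weaker guides can look dead, probably because they have too little Cas9.

1. Choose a pulse of about five times the concentration that arrests your editing strain, staying below what the Cas9-free parent tolerates. This is the change that matters most.
2. Grow each strain with selection and no inducer.
3. Wash the cells and induce in fresh medium for one doubling time, as measured without inducer. Omit gentamicin, which would kill the cells you want. As this is a new system, include a few pulse concentrations, an uninduced control and your old condition.
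4. Wash out the inducer, plate dilutions without inducer or gentamicin, and incubate until colonies form. Count them to estimate survival.
5. Patch with and without gentamicin. Verify sensitive colonies by PCR from outside the homology arms and by sequencing.
6. Adopt the dose with the best confirmed deletion frequency that still leaves enough colonies.

For a 95% chance of finding a deletion of frequency p, screen about 3/p colonies, or 300 at 1%. Your blank screens only put each guide below about 3% under mild induction.

Support for pulsing is limited, and neither the dose nor the timing is a proven optimum, so let your controls decide. It will not help if the promoter is already saturated, the inducer itself is toxic, or repair is the bottleneck. Some guides fail regardless. If you do redesign, use more negative predicted spacer pairing energy only to break ties.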